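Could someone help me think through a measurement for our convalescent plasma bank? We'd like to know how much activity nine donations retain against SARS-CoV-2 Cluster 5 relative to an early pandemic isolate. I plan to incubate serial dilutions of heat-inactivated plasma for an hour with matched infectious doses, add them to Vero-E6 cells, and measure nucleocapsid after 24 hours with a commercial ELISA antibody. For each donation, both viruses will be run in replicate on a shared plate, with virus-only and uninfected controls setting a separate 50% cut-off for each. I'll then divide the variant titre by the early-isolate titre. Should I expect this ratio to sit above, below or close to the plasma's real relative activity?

This kind of assay was established on early isolates, and it relies on the antibody recognising nucleocapsid and on signal tracking the amount of infection. Cluster 5 should meet both conditions, since its defining changes are in spike.

A commercial antibody or particular lot could still bind the two nucleocapsids unequally. However, each virus has its own 50% cut-off, so even a twofold difference in detection scales the sample and its reference together and cancels. It would matter only if variant signal approached background, which your controls would reveal. Other reagents are shared on the plate, leaving little room for a lot effect specific to one virus.

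The viruses may also grow at different rates over 24 hours. Separate normalisation absorbs most of that too. Appreciable bias would require one virus to saturate the monolayer or ELISA, or barely register, so confirm that both inputs lie in the responsive range.

I would expect the ratio to sit close to the plasma's real relative neutralizing activity in these cells, with no predictable bias in either direction. Interpolate the titres, summarise the nine ratios by their geometric mean, and report any titre below your first dilution as a bound.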